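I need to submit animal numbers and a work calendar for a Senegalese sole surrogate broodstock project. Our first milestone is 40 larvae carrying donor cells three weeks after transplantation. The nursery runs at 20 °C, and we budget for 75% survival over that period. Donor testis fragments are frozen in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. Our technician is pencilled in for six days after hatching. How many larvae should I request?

Move the injection date before fixing the numbers. Sole incorporate donor cells best around the onset of metamorphosis, when roughly a quarter become positive. On day 6 you could need well over twice as many fish, despite their immature immunity. Waiting until metamorphosis is ending carries a similar penalty.

1. Predict the date from your nursery records. Onset comes at about day 10 at 22 °C and later in cooler water. Without records, use days ≈ 220 / temperature in °C, which gives day 11 for you. This estimate is untested, so keep the technician's booking flexible.

2. Calculate larvae injected = positives wanted / (survival × 0.27). Your figures give 40 / (0.75 × 0.27), or about 198. Requesting 260 provides a margin of about 30%. Add uninjected siblings as controls.

3. Examine larvae daily as the date nears. Choose those around 5.2 mm that are just entering metamorphosis. Early eye migration is acceptable, but leave out fully settled fish.

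4. Once the recipients are ready, thaw the fragments, dissociate them and label the cells with PKH26.

5. Anaesthetise the larvae for one minute in seawater containing 75 mg/L MS-222. Deliver about 13 nL intraperitoneally through a ground needle with a 40–60 µm opening.

6. Rear replicate batches at about 20 °C, alongside the controls of the same age.

7. At three weeks, divide the number with labelled cells in the gonadal region by the number examined. Report survival separately, and use the controls to recognise autofluorescence and background mortality.

State in your application that the planning rate has a thin evidence base and that the best day may fall slightly earlier or later. Revise the numbers after scoring your first batch. Reaching this milestone will not prove that the fish can produce donor gametes, so the broodstock project needs a separate test at maturity.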